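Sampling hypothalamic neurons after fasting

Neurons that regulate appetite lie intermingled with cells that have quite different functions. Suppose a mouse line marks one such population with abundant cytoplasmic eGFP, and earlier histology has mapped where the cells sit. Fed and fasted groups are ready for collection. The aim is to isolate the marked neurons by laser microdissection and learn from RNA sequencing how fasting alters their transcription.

Load the unfixed brain with sucrose before it is ever frozen. Direct freezing usually leaves soluble eGFP hard to see, and the customary remedy, paraformaldehyde, reduces both the amount and the integrity of RNA. With sucrose, bright cells can be identified after ethanol and xylene, and an RNA integrity number (RIN) above 8 is within reach. The evidence is limited to microglia in one laboratory, so take one animal through the procedure first.

1. Perfuse with 20 ml of phosphate-buffered saline (PBS), and follow with 20 ml of 20% sucrose in PBS.
2. Keep the brain overnight in 30% sucrose in PBS, ideally in the refrigerator.
3. Freeze it in isopentane cooled to −40 °C, and hold it at −80 °C for one day to six months.
4. Collect 8-µm sections on glass at −25 °C. Store them at −80 °C for no more than two days.
5. Put slides directly into 70% ethanol, then 95%, 100% and 100%, allowing a minute per bath. Clear twice in xylene for five minutes each.
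6. Apply vacuum for at least an hour. Finish capturing within three hours of removal, with humidity controlled.
7. Locate neurons at 20×. Start with an infrared spot of about 7.5 µm, tuning power and pulses for every slide.
8. Lyse the cells after each session and freeze the lysate. Pool roughly 400 per sample for column extraction and ultra-low-input poly(A) libraries. There are no crosslinks to reverse.

Judge the pilot by visibility after full drying and by the RIN of the remaining tissue. Turn to fixation or rapid immunolabelling only if it fails. After sequencing, compare housekeeping-normalized markers with whole tissue to verify enrichment. Adjacent processes travel with each captured cell, so confirm important genes by in situ hybridization.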